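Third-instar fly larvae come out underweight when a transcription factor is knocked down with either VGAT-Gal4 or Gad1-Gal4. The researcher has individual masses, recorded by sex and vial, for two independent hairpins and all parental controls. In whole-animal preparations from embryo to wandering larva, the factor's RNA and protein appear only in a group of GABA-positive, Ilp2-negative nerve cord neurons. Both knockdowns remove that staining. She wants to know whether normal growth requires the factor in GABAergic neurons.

The telling detail is that the factor is made only in GABA-positive, Ilp2-negative neurons. Its importance follows from how RNAi produces a phenotype.

A hairpin has an on-target effect only where the driver is active and the target is transcribed. If D is the set of driver-labelled cells and T is the set expressing the target, the candidate cells are their overlap, D ∩ T.

For a widely expressed gene, that overlap is nearly all of D. Agreement between these drivers then proves little, because their larval patterns differ, both include GABA-negative cells, and the common VGAT-Gal4 line includes the insulin-producing cells (IPCs). One driver could reduce growth through IPCs while the other acts elsewhere. Such a gene needs an Ilp2-Gal4 knockdown and protection of the IPCs with Gal80, even if insulin signalling seems normal.

Here, T contains only GABA-positive neurons, so D ∩ T does too, whichever driver is used. The IPCs have no target transcript to lose, and protecting them would add nothing. The standard analysis is sufficient.

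1. Keep the sexes apart and confirm that stages match, since both affect baseline mass.
2. Average the masses within each vial, because larvae sharing food are not independent replicates.
3. Calculate the relative deficit as 1 − (mean knockdown mass / mean control mass), with a confidence interval. Require a deficit against both the driver-only and hairpin-only controls.
4. Check that the two hairpins agree. The overlap argument covers only the intended transcript, so this guards against off-target effects elsewhere in the driver pattern.
5. Present the masses beside the expression images and the loss of staining after knockdown.

If those comparisons hold, she can conclude that normal growth requires the factor in these GABA-positive neurons.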